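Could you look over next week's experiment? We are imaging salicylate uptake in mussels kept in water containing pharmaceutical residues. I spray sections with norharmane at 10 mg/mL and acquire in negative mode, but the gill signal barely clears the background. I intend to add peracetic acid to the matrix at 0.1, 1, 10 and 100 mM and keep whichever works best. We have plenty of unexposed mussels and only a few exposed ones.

Change the series to 0, 2, 3.5, 5 and 7 mM. In mammalian tissue, the benefit occupies a small interval around 5 mM. Your 1 mM slide would probably resemble the control, and your 10 mM slide would probably be dimmer, so you could discard a useful additive. The evidence is limited and may not transfer to mussels, which this plan will check.

1. Use unexposed gill sections, three per level. Dry the same volume of 1 mM salicylate on each, then coat them with identical sprayer settings.
2. Average m/z 137.02 over each droplet and express it relative to the additive-free coating.
3. View the matrix on the gill under polarized light. Small, uniform crystals accompany good signal, while large, patchy ones suggest too much additive. The surrounding glass is a poor guide.
4. Keep a level that coats evenly and improves intensity beyond the variation among replicates. If two are comparable, use the weaker.
5. Only then use an exposed mussel. Look for spreading of the analyte, confirm the fragment at m/z 93.03 by MS/MS, and run an unexposed, unspotted section as a blank.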